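An intervention that disturbs the making of a signal can pass for one that changes the process behind it. I met this twice in today's reading. Soil ecologists infer decomposition from soil-derived carbon dioxide. Added sugar can lower that output while nitrogen release rises, possibly because microbes respire the sugar but keep dismantling organic matter.

Microscopists, meanwhile, trigger signalling with blue light and follow it through a luminescent sensor's yellow-to-cyan ratio. The light itself can dim the cyan, possibly through the sensor's substrate, imitating a response. The mechanisms differ, but neither proxy is independent of the treatment.

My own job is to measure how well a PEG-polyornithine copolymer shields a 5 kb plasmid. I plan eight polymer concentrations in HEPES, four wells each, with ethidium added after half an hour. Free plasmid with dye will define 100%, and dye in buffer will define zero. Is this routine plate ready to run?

My polymer is the sugar or the blue light, and ethidium emission is the proxy that it might disturb. PNIPAm-graft-PEG-block-polylysine can quench roughly a quarter of the dye's fluorescence without DNA. If mine does likewise, my zero is too high, and I could claim perfect shielding while DNA remains accessible. For polyornithine, that is only a suspicion.

The plate needs eight more conditions first. Just as the microscopists illuminate cells carrying only the sensor, I will give dye each polymer concentration without DNA, keeping buffer and timing identical. If all match dye alone within error, my original zero stands. Otherwise I will subtract each from its own sample, then divide by free plasmid minus dye alone before quoting percentages.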